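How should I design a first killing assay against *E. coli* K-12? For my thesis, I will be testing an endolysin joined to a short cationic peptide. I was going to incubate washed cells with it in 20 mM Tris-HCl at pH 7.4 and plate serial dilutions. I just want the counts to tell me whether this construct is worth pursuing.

Test two buffers at two pH values before you accept a negative. The fusion ENDO-1252/KL9P can appear inert in your proposed buffer while killing in HEPES at pH 7.4 or Tris at pH 8.0. That knowledge comes from one *Salmonella* Enteritidis strain, so treat it as a possibility to check in *E. coli*.

1. Prepare 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0, and add washed cells to about a million CFU/mL. These four matter most. Include pH 9.0 and distilled water if you have enough protein.
2. Use a constant dose, such as 20 µM, and minimize salt carried in with it. Pair every tube with one receiving the same volume of protein-free storage buffer.
3. Keep the tubes at 37°C and plate immediately and after 3, 6 and 12 hours. Stopping at an hour can miss slow killing.
4. Calculate log10(control count/treated count) for each pair. Disregard conditions that kill without enzyme, and verify hits using separately grown cultures.
5. Try doubling doses, for instance 2.5, 5, 10, 20 and 40 µM for 6 hours in HEPES at pH 7.4. Do not assume that the largest will win.

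Why should the solution matter so much? The cause has not been established. The buffer might affect the protein's shape or stability, and alkaline pH might make the outer membrane more attractive to the positively charged peptide. Another possibility is that buffer cations weaken the peptide's binding to the membrane. Finding a difference among your tubes would show that conditions matter without proving any of these explanations. You would run the same screen whichever was right, so there is no need to resolve that first.

Pursue the construct if it kills reproducibly anywhere, testing it next in the medium you eventually want to use. If it stays negative, document the conditions in your thesis and move on.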